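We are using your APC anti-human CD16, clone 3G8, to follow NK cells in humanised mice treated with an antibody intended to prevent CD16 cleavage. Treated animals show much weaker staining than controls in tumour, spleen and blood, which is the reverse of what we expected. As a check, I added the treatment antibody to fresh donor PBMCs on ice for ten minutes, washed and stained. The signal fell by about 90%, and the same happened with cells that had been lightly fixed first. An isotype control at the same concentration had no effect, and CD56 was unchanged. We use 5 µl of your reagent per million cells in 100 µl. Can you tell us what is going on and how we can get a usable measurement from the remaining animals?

Your treatment antibody is almost certainly blocking 3G8 from binding. Loss on ice and on fixed cells effectively excludes shedding and internalisation, so the weak staining does not show that treated animals have less CD16. Your staining volume is not the problem, and adding more is unlikely to give a reliable measurement.

If the treatment binds CD16 itself, it probably overlaps or obstructs the 3G8 epitope. If it targets something else, such as ADAM17, its Fc may be occupying CD16, since 3G8 binds at the IgG binding site. That is particularly plausible with an afucosylated or enhanced Fc, which an ordinary isotype would not control for. Repeating your test with a Fab or Fc-silent version will distinguish these, as only direct epitope blocking should persist.

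For the remaining animals, I would do the following:

- Screen other clones in your PBMC assay, with and without saturating treatment antibody. B73.1 and DJ130c are sensible candidates because they bind the membrane-distal domain, but neither is guaranteed. Choose one whose signal changes by less than about 10%, and test your engraftment donors, since CD16 polymorphisms affect some clones.
- Check that the chosen clone reports cleavage. PMA for 30 to 60 minutes should reduce its signal, and an ADAM17 inhibitor should prevent that.
- If every clone competes and the treatment binds CD16, saturate all samples with it, including controls, and detect it with a labelled anti-idiotype or suitable secondary. Anti-human IgG can also detect endogenous IgG on CD16, so include a secondary-only control.
- Make blood NK cells your main readout. Tumour CD16 can be lower with an effective blocker even without masking, possibly through internalisation or reduced synthesis. This may vary by model, so analyse the tissues separately. Protection only shows if there is a loss to prevent, so if you also give a tumour-opsonising antibody, confirm that it alone lowers blood NK CD16 relative to isotype.
- Keep tissues cold, digest tumours briefly and add an ADAM17 inhibitor to every arm during processing.

As a fallback, freeze sorted NK cell pellets for a CD16 immunoblot, and bank plasma for soluble CD16, checking that the drug does not interfere with the ELISA.

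Your existing 3G8 data cannot be corrected to total CD16, but NK frequencies remain usable if CD16 was not part of the gate.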